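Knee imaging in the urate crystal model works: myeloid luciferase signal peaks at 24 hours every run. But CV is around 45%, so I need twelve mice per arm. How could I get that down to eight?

Your best bet is tightening luciferin delivery and knee positioning. Sample size scales with CV squared, so eight per arm needs a CV of about 36% for similar power.

Give 150 mg/kg luciferin subcutaneously, which avoids intraperitoneal misses. Image every two to three minutes through the plateau and use each mouse's peak. Fix the knee at the same angle in a simple holder, and clip the fur before induction, since depilatory cream can inflame skin.

Next comes crystal delivery. Use one batch, resuspend before loading each dose, and inject a fixed volume, typically 10 microliters, with a Hamilton syringe. Practicing with dye in cadavers shows whether you consistently enter the joint.

To tell these apart, reposition and rescan a few mice during the plateau, then redose once the signal has faded. Changes on repositioning implicate geometry, erratic changes on redosing implicate substrate, and stable rankings point to crystals or biology.

Before using more animals, reanalyze your existing runs as log flux, with run as a block and baseline or opposite knee signal as a covariate, provided treatment doesn't affect it. That alone may get you there. If CV stalls near 40%, use ten per arm and save mice by sharing controls across treatments.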